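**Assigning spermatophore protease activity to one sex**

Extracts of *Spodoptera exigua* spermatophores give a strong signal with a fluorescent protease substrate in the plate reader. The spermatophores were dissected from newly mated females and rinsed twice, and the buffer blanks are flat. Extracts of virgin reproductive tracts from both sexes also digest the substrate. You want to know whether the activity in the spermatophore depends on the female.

**Cause of the ambiguity.** Your samples formed in contact with female secretions, which can survive rinsing. The reader sums activity from both sexes, and subtracting the virgin female signal cannot tell you how much was carried over.

**Remedy.** Assay spermatophores finished outside the female. A male of this species continues building his after losing his mate.

1. Pair virgins in the dark period, and gently part them five minutes after coupling starts.
2. Remove the female and leave the live male in a clean cup.
3. Collect the spermatophore once complete. Establish the wait with a few pilot pairs, using natural specimens as a guide to shape and filling.
4. Snap-freeze after a short, fixed delay. Omit protease inhibitors from portions meant for activity assays.
5. Run these beside your dissected samples.

**Interpretation.** Activity in external spermatophores points to male enzymes. Protein cleavage does occur in them, although the evidence covers just one protein and may not extend to your substrate. Keep both virgin tract controls, since brief coupling could leave female traces.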